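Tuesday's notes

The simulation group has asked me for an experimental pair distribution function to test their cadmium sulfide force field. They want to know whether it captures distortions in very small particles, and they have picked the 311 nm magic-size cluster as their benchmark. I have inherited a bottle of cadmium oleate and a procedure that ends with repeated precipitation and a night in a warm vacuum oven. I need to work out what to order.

I should order phenylacetic acid and make the cadmium precursor from that. With oleate, the cleanup itself may create ordinary quantum dots. Their longer-range order would go into my benchmark, and the modelers might reject a good force field for failing to match it.

The warm oven has to go too. At 50 °C, even a dry sample can become the 322 nm isomer, so I would be handing over the wrong structure. Cool conditions favor 311 nm. I'll try incubating at 4 °C until the peak levels off, pump the solid dry quickly without heat, and keep it cool in storage and in the beam.

I can't take the ligand on trust, because the evidence is qualitative and other groups' experience is uneven. I'll follow an aliquot through every wash and through drying, watching for a shifted peak or a red tail. After scattering, I'll take another spectrum and confirm that sharp correlations die away by 10–20 Å.

I must also tell the modelers which ligand I used, since matching absorption doesn't prove identical cores.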